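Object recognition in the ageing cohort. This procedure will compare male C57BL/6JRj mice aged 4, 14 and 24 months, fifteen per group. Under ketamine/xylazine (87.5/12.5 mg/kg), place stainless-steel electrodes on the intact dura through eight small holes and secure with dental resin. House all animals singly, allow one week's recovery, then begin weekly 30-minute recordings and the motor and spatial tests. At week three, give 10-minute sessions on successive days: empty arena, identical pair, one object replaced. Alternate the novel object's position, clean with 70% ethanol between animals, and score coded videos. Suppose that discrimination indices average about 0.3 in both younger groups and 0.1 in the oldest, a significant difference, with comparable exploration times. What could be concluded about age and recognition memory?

The obvious reading is that 24-hour object recognition is maintained at 14 months and reduced at 24 months. An index of 0.3 corresponds to about 65% of exploration directed at the novel object, against 55% for an index of 0.1.

This could mislead if the oldest mice were simply slower to recover from anaesthesia and implantation. However, ketamine and xylazine clear within hours, the dura is left intact, and testing comes weeks after a procedure that all groups share, as they share single housing. Lingering illness or poor mobility sufficient to spoil the task should also reduce exploration, yet exploration times are comparable. Alternated positions, cleaning and coded scoring deal with side preference, odour trails and observer bias.

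The straightforward reading therefore holds. Under these conditions, 24-month-old males have poorer object recognition memory than 4- and 14-month-old males, with no decline evident at 14 months.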